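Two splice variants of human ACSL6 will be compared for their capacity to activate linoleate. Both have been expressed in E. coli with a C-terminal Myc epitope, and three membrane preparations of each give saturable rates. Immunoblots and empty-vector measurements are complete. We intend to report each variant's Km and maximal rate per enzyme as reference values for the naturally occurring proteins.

Existing fits will remain provisional, because C-terminal tagging can slow ACSL6 about tenfold relative to N-terminal tagging without abolishing activity. We will remake both variants with native C-termini, in N-terminal His6 and untagged forms, and express every construct separately. Background-subtracted rates will be divided by enzyme amount, measured with one antibody recognizing both variants, and then refitted. Untagged results will settle any disagreement. Evidence across laboratories is inconsistent, so the Myc versions must be assayed alongside to test for a penalty. Agreement with published C-tagged kinetics will not count as validation.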